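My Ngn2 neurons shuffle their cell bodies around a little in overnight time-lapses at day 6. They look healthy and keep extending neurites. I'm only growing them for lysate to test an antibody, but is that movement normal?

Yes, that's normal. Young Ngn2 neurons shift their cell bodies as their neurites grow and pull on them, and they usually settle as the network matures. It won't affect your lysate, so carry on and harvest as planned. They may gather into small clusters, which is also fine. Just keep feeds to gentle half changes, since older networks can lift as a sheet.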